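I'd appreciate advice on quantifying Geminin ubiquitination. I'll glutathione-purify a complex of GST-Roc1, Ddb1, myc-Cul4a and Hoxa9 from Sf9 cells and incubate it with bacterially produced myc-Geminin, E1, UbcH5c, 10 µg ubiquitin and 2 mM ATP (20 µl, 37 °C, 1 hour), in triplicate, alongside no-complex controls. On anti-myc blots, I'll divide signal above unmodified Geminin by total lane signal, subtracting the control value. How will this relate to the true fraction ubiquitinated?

Your Cul4a and Geminin both carry myc, so the antibody will detect both. Tagged Geminin runs at roughly 35 kDa and myc-Cul4a at roughly 90 kDa, within the region you intend to count as ubiquitinated Geminin. Cullins can also be ubiquitinated in these reactions, adding further myc-positive bands or a smear above that.

The no-complex control contains no myc-Cul4a, so subtracting it removes none of this signal. The size of the error depends on the amounts loaded. For example, if Cul4a gives one quarter as much signal as Geminin, you would calculate 20% ubiquitination even if no Geminin were modified. Triplicates would simply reproduce the bias, and excluding the main Cul4a band would leave its smear while discarding any Geminin conjugates of the same size.

Probe with anti-Geminin instead, or give one protein a different tag. Include a complete reaction lacking Geminin to reveal signal from the complex, and one lacking ATP or E1 to define the baseline. Keep detection within the linear range and check the loss of unmodified Geminin too, since long conjugates can transfer poorly.

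As designed, your ratio will tend to overestimate the true fraction ubiquitinated, and it could be clearly positive even with an inactive ligase. You need Geminin-specific detection before treating it as an estimate of that fraction.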